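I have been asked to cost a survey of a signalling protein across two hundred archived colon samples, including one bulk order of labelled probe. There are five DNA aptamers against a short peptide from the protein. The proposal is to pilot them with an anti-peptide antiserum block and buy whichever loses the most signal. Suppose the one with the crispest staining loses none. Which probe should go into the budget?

The order, and every score afterwards, depends on whether blocking ranks probes by specificity. It need not, since polyclonal antibodies can cover one aptamer's site and miss another's within about 15 residues. A true binder escapes blocking with PTEN in fixed mouse cerebellum, so I should check before sacrificing our clearest stain.

I will budget first for a bead assay. Protein A beads carrying immune or pre-immune antibodies get an hour with or without 3 µM peptide, then an hour with 1 µM aptamer, with three washes after each. I will quantify eluted DNA by real-time PCR. If enrichment needs both peptide and immune antibody, the failed block does not count against that probe.

Crispness does not prove identity either. I need staining at 250 nM to fall with a 50-fold molar excess of recombinant target, and a pull-down to recover endogenous protein, both controlled with an unrelated aptamer. An additional target could slip through both and distort the survey, so I will request knockout material as the stronger test.

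All five stay on the shortlist, and the bulk order waits for validation.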